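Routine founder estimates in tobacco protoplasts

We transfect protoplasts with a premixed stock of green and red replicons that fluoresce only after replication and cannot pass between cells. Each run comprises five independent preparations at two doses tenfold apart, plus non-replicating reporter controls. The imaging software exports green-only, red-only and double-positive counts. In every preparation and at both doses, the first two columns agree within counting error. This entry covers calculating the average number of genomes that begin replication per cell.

The matching green-only and red-only columns show that the two replicons contribute equal shares of founders. When one colour contributes much less, double-positive cells become rarer and the standard conversion reads too low, however evenly the DNA was delivered. These runs have no such imbalance, so use the standard conversion.

1. Confirm that nearly all fluorescent cells in the non-replicating controls express both reporters. Otherwise, single-colour cells could reflect failed delivery instead of a restriction on replication.

2. For each preparation and dose, divide the double-positive count by the total number of fluorescent cells to obtain f. Leave out dark cells, because some of them never took up DNA.

3. Calculate λ = 4 artanh(f). This is the Poisson mean when each colour accounts for half the founders. For instance, f = 0.25 corresponds to λ of about 1.0.

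4. Calculate λ/(1 − exp(−λ)) to obtain the mean per fluorescent cell, about 1.6 in that example. It is higher because every fluorescent cell had at least one founder.

5. Combine preparations within a dose if their estimates are similar, and obtain an interval by resampling whole preparations. Cells handled together are not independent repeats, so resampling individual cells would overstate the precision.

6. Compare the two doses. A value that barely moves over a tenfold range argues against delivery being limiting. One that climbs with dose suggests that the DNA supply contributes to the result.

7. Record f, both means, the interval and the colour share of about 0.5. File the exported counts with them so that a reader can see why equal shares were used.

8. Describe the result as an average of detectable founders, assuming independent, Poisson-distributed starts. Lineages that never become visible are missed, and the figure sets no ceiling for an individual cell.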